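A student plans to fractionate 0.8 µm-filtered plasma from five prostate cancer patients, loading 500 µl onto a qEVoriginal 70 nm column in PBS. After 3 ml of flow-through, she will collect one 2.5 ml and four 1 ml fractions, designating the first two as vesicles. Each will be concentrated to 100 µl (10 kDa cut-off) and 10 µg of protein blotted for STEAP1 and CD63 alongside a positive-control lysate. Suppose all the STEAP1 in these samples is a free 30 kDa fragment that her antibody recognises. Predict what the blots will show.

Let's draw the elution axis first. We discard 3 ml, collect fraction one from 3 to 5.5 ml and fraction two from 5.5 to 6.5 ml, then continue to 9.5 ml. Vesicles are largely excluded from the pores and emerge just after the void, mainly in fraction one. A free 30 kDa fragment enters nearly all the pore volume, so it travels with or slightly behind albumin. The 10 kDa concentrator should retain it.

Now we ask whether soluble protein could reach the vesicle fractions and mislead us. Plasma has so much protein that some always does, and fraction two borders the rising protein front. Loading 10 µg per lane also gives the protein-poor early fractions far more plasma equivalents. But the earliest contaminants are mostly large species such as lipoproteins and IgM. For our fragment to look vesicular, its share of total protein would have to be as high there as in the late fractions. That would take aggregation or binding to something large, whereas we have stipulated that it is free. A faint band in fraction two is possible, but dominance in fraction one is very unlikely.

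We should also consider sensitivity. The late lanes are mostly albumin and IgG, and 10 µg represents well under a microlitre of plasma. Collection may also end before the fragment peaks. A scarce fragment could thus be faint or missed, but this would not move it into the early lanes.

So we expect CD63 mainly in fraction one, probably as a broad smear, with less in fraction two. STEAP1, if abundant enough to detect, should appear at about 30 kDa in the later fractions, strongest in the last two or three, with little or none in the vesicle lanes. The lysate should show its cellular STEAP1 band. That separation from CD63 would correctly indicate that the STEAP1 is not vesicle-associated.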